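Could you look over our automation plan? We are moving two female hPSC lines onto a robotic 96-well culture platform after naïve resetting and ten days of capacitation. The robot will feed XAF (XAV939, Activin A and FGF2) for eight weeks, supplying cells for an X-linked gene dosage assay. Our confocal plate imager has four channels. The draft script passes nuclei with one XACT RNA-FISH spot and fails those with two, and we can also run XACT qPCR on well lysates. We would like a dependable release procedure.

The eight weeks in XAF stand out immediately. Although this medium continues the Wnt inhibition of capacitation, it does not preserve the inactive X, and XIST may disappear before your run ends. In E8, expect roughly a tenth of cells to be eroded at three weeks, with XIST holding fairly steady for about another month.

1. Before loading the robot, bank both lines, extract RNA and fix a baseline plate.

2. Fill the reservoirs with E8. Use Geltrex-coated wells, 5% oxygen and daily feeds.

3. Program passaging with 0.5 mM EDTA or TrypLE, followed by 10 µM ROCK inhibitor for 24 hours. Whether these choices influence erosion is unknown.

4. Change the lysate assay to XIST, measured relative to baseline every few passages. Total XACT can go down in a deteriorating culture. Treat XIST qPCR as an alert only, since naïve cells express it too.

5. Assign the channels to DNA, XIST, H3K27me3 and XACT. Image sister plates at baseline, near three weeks and at each release.

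6. Rewrite the classifier. Label a nucleus inactive when an XIST cloud overlaps an H3K27me3 domain, regardless of XACT count. Label it eroded when both are absent and XACT is biallelic. Send other patterns for review. Your draft would discard good cells whose recently silenced X still transcribes XACT.

7. Release plates at the earliest usable passage. Reload from the bank if the eroded share trends upward, because E8 neither reverses erosion nor prevents it indefinitely.

8. Verify silencing of your assay genes with nascent RNA-FISH or single-cell allelic expression. Allow for skewed inactivation.

The E8 advantage has little replication and no known mechanism. You can check it by dividing one capacitated batch of each line between the media and following the eroded share. Finally, make sure the assay does not depend on imprinting, which resetting mostly erases and capacitation does not restore.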